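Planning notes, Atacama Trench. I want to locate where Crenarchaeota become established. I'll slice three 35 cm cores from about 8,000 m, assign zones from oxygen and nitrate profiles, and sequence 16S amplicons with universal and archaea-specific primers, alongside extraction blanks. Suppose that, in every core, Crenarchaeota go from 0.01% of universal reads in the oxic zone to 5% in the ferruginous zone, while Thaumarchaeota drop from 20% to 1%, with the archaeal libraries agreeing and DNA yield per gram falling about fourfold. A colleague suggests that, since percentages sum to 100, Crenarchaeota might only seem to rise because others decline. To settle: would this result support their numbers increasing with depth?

Let's start with how much the sum-to-100 effect can buy us. If Thaumarchaeota fall from 20% to 1% while everyone else holds steady, the remaining shares rise by 99/80, or about 1.24-fold. We have a 500-fold rise. For Crenarchaeota to be standing still, the total pool of 16S genes would have to shrink 500-fold, yet DNA yield falls only fourfold. Multiplying share by yield gives us roughly 125 times more per gram.

Can we trust yield that far? Extraction and amplicon methods grew up on cultures and biomass-rich soils, and they assume comparable recovery across samples and DNA that mostly comes from resident cells. Trench mud meets those assumptions imperfectly. Clays and iron minerals bind DNA, and lysis varies, so recovery could plausibly shift severalfold between zones. But poorer recovery at depth would make us underestimate the rise, and erasing it would take a hundredfold bias the other way.

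The mud also preserves DNA from dead cells. However, burying surface material containing 0.01% Crenarchaeota cannot give us 5% through selective preservation while a quarter of the DNA remains. Older deposits could have started with a different community, but the same association with the ferruginous zone in every core favours growth there.

So yes, this result would support Crenarchaeota increasing in number with depth, by roughly two orders of magnitude, with the archaeal libraries backing the trend. The low starting percentage makes the exact factor imprecise, and targeted qPCR would sharpen it, but the decline of other groups cannot explain the rise.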